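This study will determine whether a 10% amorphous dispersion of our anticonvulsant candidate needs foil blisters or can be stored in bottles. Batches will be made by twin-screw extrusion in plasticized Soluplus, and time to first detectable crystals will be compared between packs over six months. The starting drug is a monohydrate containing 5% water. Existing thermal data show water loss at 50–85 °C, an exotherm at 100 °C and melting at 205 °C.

The usual approach is to extrude a preblend and attribute any later crystals to storage, but those crystals may originate in the barrel. The exotherm suggests that dehydration leaves a disordered solid, which can recrystallize before the polymer softens. Surviving seeds would confound the packaging decision.

We will therefore melt polymer and plasticizer upstream, cool the melt to a measured 70–75 °C, and feed fully hydrated drug separately, directly before a 90° kneading block. The remaining zones will stay equally cool, with plasticizer chosen to give roughly 1,000–10,000 Pa·s. The hydrate rate will equal dry throughput × 0.10 / 0.95.

Because this route is unproven for our compound, anhydrous drug will be processed identically as a control. Both products will undergo polarized light microscopy, since diffraction can overlook trace crystals. Crystalline batches will be remade with stronger early mixing or less drug.

Only batches without visible crystals will enter storage, with residual water recorded. Crystallization onset will then be compared between packs within each batch, using the same microscopy procedure.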